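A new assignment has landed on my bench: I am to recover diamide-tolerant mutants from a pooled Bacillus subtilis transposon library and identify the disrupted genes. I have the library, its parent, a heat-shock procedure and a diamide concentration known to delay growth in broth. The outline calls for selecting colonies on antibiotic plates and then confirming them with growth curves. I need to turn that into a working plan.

This needs two concentrations, and I have only been given one. A broth culture likely outlasts diamide by using it up communally. On a plate, diffusion replaces whatever an individual cell removes. Copying the liquid dose could put me about ten times too high, and even a fifth of it might leave me nothing to pick.

So the plate dose comes first. Assuming 2 mM in broth, I'll try 0, 50, 100, 200, 300 and 400 µM at 37 °C, pouring just before use because diamide deteriorates with heat and light. My best guess is 200 µM, with satellites likely at half that and no growth at twice that. Those figures rest on little evidence across strains, so my plates decide.

The pilot must share the screen's heat shock, antibiotic and inoculum. I'll begin with 100 µL of undiluted treated culture at an OD600 near 3. At 40 hours I'll take the dose with clean, distinct colonies. Blank plates beside a healthy control mean I should use less diamide, as incubating longer risks spontaneous mutants.

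Next I'll scale up from the pilot's yield. Multiplying antibiotic-only CFU/mL by the volume per plate in mL and the plate count gives cells screened, which is the most independent insertions I could have sampled. I'll transfer colonies to diamide-free antibiotic agar at 16, 24 and 40 hours.

Most will be no better than the parent, so all get retested. I'll put 10 µL of overnight culture into 200 µL of LB with 2 mM diamide, keeping densities even, and time the rise to OD600 0.5 during a 30-hour run. Each microplate gets three or more parental wells. Anything over one standard deviation quicker than their mean makes the shortlist, ordered by its time relative to the parent's.

Last, I'll locate the insertions and challenge clean deletions at several doses, since the order may change. I'll claim tolerance to diamide only.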